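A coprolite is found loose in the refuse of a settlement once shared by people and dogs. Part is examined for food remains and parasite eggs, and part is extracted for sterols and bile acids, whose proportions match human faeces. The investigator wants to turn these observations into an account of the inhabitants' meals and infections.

Sequence host DNA before attributing anything to people. Faecal lipids arise from food, bile and microbial activity, so a dog swallowing human meals or excrement might acquire a human profile, though that explanation is untested. The producer also sheds gut cells, providing separate evidence.

Count unique dog reads, D, and human reads, H, checking for short, C-to-T-damaged fragments. A canine producer should push D/(D+H) upwards. Because eaten meat and contamination also contribute DNA, and no cutoff is validated, compare blanks, sediment and known coprolites. If dog dominates, withhold the specimen from human totals as possibly canine.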